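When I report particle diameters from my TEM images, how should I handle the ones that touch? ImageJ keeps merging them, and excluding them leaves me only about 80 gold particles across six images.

Include touching particles wherever you can see their outlines, and exclude those that overlap too much to measure or cross the image edge. Dropping every touching particle can bias the distribution.

In ImageJ, set the scale, apply a Gaussian blur of 1 to 2 pixels, threshold, then run Process > Binary > Watershed, which works well for roughly spherical gold. Use Analyze Particles with a minimum area to reject noise, "Exclude on edges" ticked and outlines shown. Check those against the original, then calculate each equivalent diameter as twice the square root of (area/π).

Where watershed cuts badly, fit ellipses by hand and calculate the diameter from their areas. With only six images, doing them all manually is a reasonable fallback.

Aim for at least 200 particles from several grid squares, taking more images if needed. Eighty gives a fair mean for a uniform sample but describes the tails poorly. Report the mean, standard deviation, count and histogram, and state how you handled touching particles. For your next grid, dilute three to five times and wick off the excess to reduce clumping as it dries.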